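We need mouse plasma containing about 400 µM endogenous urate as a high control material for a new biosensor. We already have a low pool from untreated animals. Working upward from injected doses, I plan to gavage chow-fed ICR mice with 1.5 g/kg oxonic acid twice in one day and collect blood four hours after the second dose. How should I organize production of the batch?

People often scale from injections, but your oral schedule may just yield another low pool. Even adding 1.5 g/kg inosine per dose gives only around 120 µM. Oral potassium oxonate alone, at 250 mg/kg daily for seven days, can raise urate in Kunming mice, though with kidney injury and no assurance of reaching your target. Outcomes vary by laboratory, so check your chosen regimen against saline at one, two, four and eight hours before collecting in bulk. If 400 µM is essential, consider spiking the plasma instead.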